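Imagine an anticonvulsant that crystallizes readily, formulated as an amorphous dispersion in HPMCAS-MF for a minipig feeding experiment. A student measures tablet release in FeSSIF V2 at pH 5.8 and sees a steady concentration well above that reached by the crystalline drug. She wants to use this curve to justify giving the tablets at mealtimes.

**1. How does such a curve arise, and what does it leave out?**

The enteric polymer dissolves and releases amorphous drug, which supersaturates the medium. Polymer dissolution depends on acidity, whereas the curve represents just one pH. Some enteric dispersions that do well at 5.8 give only crystalline solubility at 5.0–5.5, so this formulation needs checking.

**2. What should she measure?**

She should run the dispersion beside crystalline drug at pH 5.0 and 5.8, with paddles at 75 rpm and 37 °C. Each reading is divided by crystalline solubility, found by stirring excess crystals in that medium for 48 hours at 37 °C and ultracentrifuging. Loading about twice that solubility lets supersaturation show. She then compares rates and plateaus.

**3. What follows if the dispersion alone does worse at pH 5.0?**

The result is a warning, although nobody has established that it forecasts absorption in minipigs. She should fill in pH 5.5 and 6.0, inspect the leftover solid by X-ray diffraction, and compare exposure in fed and fasted animals, using matched dosage forms, before choosing mealtime dosing.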